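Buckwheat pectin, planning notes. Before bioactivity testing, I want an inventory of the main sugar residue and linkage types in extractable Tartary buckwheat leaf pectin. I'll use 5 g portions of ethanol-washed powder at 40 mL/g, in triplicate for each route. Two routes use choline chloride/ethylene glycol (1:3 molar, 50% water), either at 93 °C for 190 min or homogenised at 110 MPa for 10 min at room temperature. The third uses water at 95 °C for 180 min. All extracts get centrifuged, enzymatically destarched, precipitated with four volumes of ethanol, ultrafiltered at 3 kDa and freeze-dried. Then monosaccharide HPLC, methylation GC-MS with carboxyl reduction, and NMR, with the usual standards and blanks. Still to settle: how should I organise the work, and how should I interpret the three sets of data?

Run all nine extracts through the same workflow and combine the results into one inventory, noting which routes yield each feature. Use one powder batch, process one replicate of each route per block, and record yields.

Use HPLC for sugar identities and molar proportions, methylation GC-MS for linkage positions, and NMR for anomeric configuration and esterification. Read 4-linked GalA as mainly homogalacturonan, 2- and 2,4-linked Rha as rhamnogalacturonan I, 5- and 3,5-linked Ara as arabinan, and 4- or 3,6-linked Gal as galactan or arabinogalactan.

Could three hours of heat erase a linkage type? It can shorten chains and trim some arabinose, but that mainly changes size and proportions, and the room-temperature route would retain heat-sensitive structures anyway. Destarching removes the main source of stray glucose, precipitation and ultrafiltration clear solvent and free sugars, and carboxyl reduction makes GalA visible in the linkage analysis.

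Features supported across methods go into the inventory with confidence. Differences in proportion between routes describe what each extraction recovers.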